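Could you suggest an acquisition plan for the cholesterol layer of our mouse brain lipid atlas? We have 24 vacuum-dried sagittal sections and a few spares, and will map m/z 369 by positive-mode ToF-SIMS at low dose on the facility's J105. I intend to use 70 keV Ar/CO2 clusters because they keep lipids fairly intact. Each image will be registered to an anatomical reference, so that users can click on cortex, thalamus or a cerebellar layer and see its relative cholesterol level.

Each atlas pixel will record the ions that your beam manages to produce from that tissue, so a dark region may still contain plenty of cholesterol. Under your conditions, Ar/CO2 leaves cerebellar grey matter nearly blank. It gives less m/z 369 in both grey and white matter than 40 keV C60, although C60 fragments cholesterol more. C60 can miss grey matter too, and its results differ between laboratories.

Start with water clusters, which show both tissue types clearly. Use 70 keV, about 20,000 molecules per CO2-doped cluster and about 1e12 ions/cm².

Before running the series, image adjacent fresh areas of cortex on a spare section, some with water and some with Ar/CO2, all in positive mode at the same dose. If water's cholesterol yield is higher by well beyond the scatter between areas, Ar/CO2 is under-detecting grey matter on your setup.

Report the atlas values as relative signal, since counts are not absolute concentrations. Water follows the white-to-grey concentration ratio more closely than either alternative, so build the layer from water-cluster images.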